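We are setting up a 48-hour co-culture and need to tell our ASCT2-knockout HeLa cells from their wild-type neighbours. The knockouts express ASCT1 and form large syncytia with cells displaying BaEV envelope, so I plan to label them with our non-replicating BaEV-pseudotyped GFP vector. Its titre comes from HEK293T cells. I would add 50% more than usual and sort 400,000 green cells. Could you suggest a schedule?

Use a tracking dye for this experiment. Stain the knockouts on the day of mixing, and confirm that they remain distinguishable at 48 hours. For a permanent label, choose a VSV-G vector.

Your syncytia do not predict transduction. Human ASCT1 supports strong BaEV fusion but very little vector entry, whereas your titre mainly reflects ASCT2. The shortfall could be around a thousandfold, which 50% more vector cannot cover. That estimate comes from limited work in HEK293T cells, so HeLa needs its own measurement.

If you still want BaEV, begin with several doses on your knockout clone. Include identically handled wild-type cells and cells lacking both transporters, and count about 100 positives. Convert the background-subtracted fraction f to r = −ln(1 − f)/MOI, where MOI is the nominal multiplicity of infection. Interpolate within your tested doses using f = 1 − exp(−r × MOI).

Then budget 400,000/(f × recovery) cells for sorting. Should f be 0.002 with half recovered, that means 400 million. Expanding a smaller sort is possible, provided you recheck receptor expression afterwards.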